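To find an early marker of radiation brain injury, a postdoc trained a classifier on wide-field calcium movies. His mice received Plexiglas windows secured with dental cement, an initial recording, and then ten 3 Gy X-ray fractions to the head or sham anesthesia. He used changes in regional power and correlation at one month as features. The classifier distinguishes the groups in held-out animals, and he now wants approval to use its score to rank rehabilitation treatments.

Retrain the classifier on mice whose windows were implanted after irradiation, using a separate unirradiated cohort as the reference. X-rays at this dose can impair an installed window, so the present score may partly measure image quality. Holding out animals cannot expose that shortcut, because every treated mouse had a treated window. Subtracting baselines or sham changes leaves it in place too.

Randomize mice of the same age, complete radiation or sham sessions, and implant both groups when scalp and weight allow, provisionally 7 to 14 days later. Let them heal, habituate them to restraint for a week, and record around 28 days after the final fraction. Check raw brightness, reflectance and vessel definition at constant settings. Build features from hemoglobin-corrected recordings without pretreatment values, and again validate on held-out mice.

The old score may contain real injury, which electrophysiology could confirm. The optical damage has not been quantified, so he should also see whether scores track vessel blur in his existing movies. Until the score is validated, it should not rank treatments.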